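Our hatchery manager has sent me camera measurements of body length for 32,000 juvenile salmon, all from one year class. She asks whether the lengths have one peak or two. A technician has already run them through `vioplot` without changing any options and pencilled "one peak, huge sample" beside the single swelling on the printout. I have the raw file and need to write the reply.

Lengths like these arise from individual variation in growth, sometimes on top of a split between faster and slower growers. If two similarly sized groups sit about 2.5 within-group standard deviations apart, only a shallow valley separates them. Default `vioplot` can smooth that valley away even with this many fish, so the pencilled verdict is premature.

I'll start with `diptest::dip.test(len)`, making sure the camera hasn't rounded lengths coarsely, which would distort the test. A small p-value would outweigh the printout. Then I'll look at `DataVisualizations::MDplot(len)` beside a histogram with narrow bins, trusting clear peaks they share and ignoring tiny wiggles. A Gaussian overlay using the median and IQR/1.349 will show any suggestive shoulders.

If those reveal nothing, I'll simulate samples of 32,000 with one group and with two groups 2 to 3 standard deviations apart, about 100 times each. My reply can then name the functions, report no evidence of multimodality and say what separation was detectable. Closer growth groups could still exist.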